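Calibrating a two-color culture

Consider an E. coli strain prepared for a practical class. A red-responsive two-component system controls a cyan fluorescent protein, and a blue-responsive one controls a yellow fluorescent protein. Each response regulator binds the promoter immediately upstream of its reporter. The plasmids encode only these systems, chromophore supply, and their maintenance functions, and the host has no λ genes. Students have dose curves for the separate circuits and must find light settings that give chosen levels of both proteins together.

Before combining dose curves, it is worth asking whether a circuit contains an intermediate repressor. A λ cI inverter makes the most cI while its output is off, and this can lower a neighboring circuit's expression in the very condition used as a baseline. In this strain, each regulator acts directly on its reporter, and there is no source of cI. Standard calibration is appropriate, with light overlap and protein load as the usual things to check.

Begin by growing replicate cultures over a grid of red and blue intensities, including zero for each. Space the levels logarithmically so that sensitive responses are not missed. For pulsed lamps, average intensity equals peak intensity multiplied by the fraction of time on. Keep the medium, starting density, temperature, and sampling time constant.

Read both fluorescence channels and OD. Subtract the medium blanks, divide fluorescence by OD, and subtract the corresponding value for nonfluorescent cells. Use single-reporter strains to correct any overlap between detection channels.

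Next, expose each single-circuit strain to the other circuit's light. A response here shows that the sensor detects both colors. Strong blue light, in particular, can stimulate a red sensor, and the working range should stay below that level.

For each reporter in the combined strain, hold its own light at a setting that permits expression. Divide its signal with the other output on by its signal with that output off. A ratio near one supports treating the channels separately over that range. A ratio below one, once light overlap is excluded, is reasonably read as burden, especially if growth also slows.

Finally, choose settings from the individual curves where the channels behave separately, and interpolate from the combined grid where load matters. Confirm the chosen settings in fresh cultures. No additional constructs are needed for this calibration.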